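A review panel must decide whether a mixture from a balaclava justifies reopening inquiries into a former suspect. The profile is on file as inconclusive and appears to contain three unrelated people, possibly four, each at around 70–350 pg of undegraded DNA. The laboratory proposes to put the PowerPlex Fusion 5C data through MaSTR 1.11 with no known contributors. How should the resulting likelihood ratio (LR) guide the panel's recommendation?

A real donor is the same contributor to a mixture at every locus. We should therefore hold the suspect in position k throughout and calculate a whole-profile ratio, L(k). Contributing at all means occupying one of N positions, so weighting them equally gives:

Overall LR = [L(1) + L(2) + … + L(N)] / N.

MaSTR labels this "sub-sub-source". Its Simple ("sub-source") LR drops the position requirement and so comes out higher. When N is one too large, a non-contributor's Simple LR reaches approximately ten thousand to tens of billions, enough to reopen inquiries wrongly, while Overall stays near 1 or beneath it.

The average still depends on N. When N is one too small, Overall points to exclusion for most real minor or equal donors. Hence calculate Overall for both three and four.

Is that sure to work? No. Overall avoids those strong false inclusions, but comparing counts has no established benefit for mixtures of unknown makeup. Give the panel both values, and treat the DNA as grounds for reopening if both strongly support contribution. If they conflict, state that the conclusion depends on the number assumed.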